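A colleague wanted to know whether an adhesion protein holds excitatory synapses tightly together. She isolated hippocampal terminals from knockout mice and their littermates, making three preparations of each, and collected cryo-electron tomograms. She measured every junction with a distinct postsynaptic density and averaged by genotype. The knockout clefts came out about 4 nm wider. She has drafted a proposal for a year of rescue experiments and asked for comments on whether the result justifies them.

The proposal should wait until the junctions have been sorted by the state of their postsynaptic membrane. Where that membrane is an open fragment, the cleft can be nearly a third wider than the intact value of roughly 31 nm. Where it forms a sealed sac, spacing stays close to normal. A distinct density occurs in both, so her inclusion rule does not separate them.

As a guide, a mixed sample averages 32 + 8f nm, with f the share of open junctions. Controls that were 30% open would give about 34 nm, and knockouts that were 80% open about 38 nm. Different breakage alone could thus produce her result.

She should first mask the genotypes, inspect each membrane through the whole reconstruction, and assign it to sealed, open or uncertain. She should then report counts and widths for each category in each genotype. If sealed examples are scarce, fresh homogenate cleared at 800 g for 10 minutes will retain both forms in the supernatant, matched for age, buffer and imaging.

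Next she should find the open-minus-sealed difference in every preparation and confirm that it recurs. Sealed controls should also be compared with intact wild-type synapses, using identical landmarks, since bilayer centers read 4–5 nm above facing surfaces. Should both isolated forms depart from the intact value, buffers, tissue source and measurement settings need attention.

If the sealed class passes, it is the one in which to compare genotypes. A difference that persists there supports the rescue work, while one that vanishes within classes points to a changed mixture. Open junctions can still show how receptors are arranged.

This widening has only narrow support, from rat terminals frozen directly in low-salt sucrose and EDTA, and may be absent after purification and return to saline. Her own within-preparation differences should decide whether it applies.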